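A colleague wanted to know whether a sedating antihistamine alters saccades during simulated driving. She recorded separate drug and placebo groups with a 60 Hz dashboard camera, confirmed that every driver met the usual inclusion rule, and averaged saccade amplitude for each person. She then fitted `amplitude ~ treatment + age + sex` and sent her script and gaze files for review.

Screening recordings and then comparing means leaves unequal tracking unaddressed. Drowsy eyelids can hide the pupil and truncate recorded saccades, which can matter even when most drivers lose under 1% of samples. She should compute each driver's percentage of invalid samples, add it to her model as a continuous predictor, and present both treatment estimates and the loss slope with confidence intervals. Truncation is measurement error even when the drug causes it. If the effect does not survive, she should say that these data cannot distinguish it from poorer tracking.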